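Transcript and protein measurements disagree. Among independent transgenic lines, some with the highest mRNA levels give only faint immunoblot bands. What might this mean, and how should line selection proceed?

Select on full-length protein and function, since mRNA is often a poor predictor of either. First repeat both measurements on the same frozen powder, extracting protein directly into hot SDS buffer and checking loading with Ponceau. If the mismatch disappears, it came from sampling or extraction.

If it persists, consider these causes:

- The transcript may be defective. Complex insertions can produce truncated or rearranged RNA that a short qPCR amplicon still counts. Amplify the whole coding sequence from oligo(dT)-primed cDNA and drop abnormal lines.

- The RNA estimate may be inflated by genomic DNA, especially in multicopy lines. Treat with DNase and include a control without reverse transcriptase.

- The plant may limit accumulation through turnover or reduced translation, particularly if protein plateaus across lines. Recovery after living tissue or protoplasts spend about four hours in 50 µM MG132, compared with DMSO alone, points to the proteasome.

Turnover of a regulatory protein can differ between tissues, so don't discard lines on a faint leaf blot alone. It may accumulate better where its native gene is most active. Compare that tissue with leaves in a pilot blot and use whichever gives a reliable band.

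Screen 10 to 20 lines by immunoblot, using tissue of the same type and age harvested at the same time of day. Keep at least three with a clear band, 3:1 marker segregation and, where testable, mutant rescue. Recheck the homozygotes, because silencing often appears in later generations. Moderate expressers are frequently the most stable, and if no line accumulates enough protein, an inducible promoter is the next thing to try.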